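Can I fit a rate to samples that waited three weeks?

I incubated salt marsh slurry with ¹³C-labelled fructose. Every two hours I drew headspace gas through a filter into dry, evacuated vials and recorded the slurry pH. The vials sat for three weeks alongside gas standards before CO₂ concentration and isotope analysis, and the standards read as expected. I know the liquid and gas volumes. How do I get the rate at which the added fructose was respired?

Regress total excess ¹³C per bottle against incubation time, as usual. Calculate the excess as CO₂ amount × (measured ¹³C atom fraction − natural fraction), adding earlier withdrawals and the dissolved inorganic share estimated from pH, temperature and salinity. The initial linear slope is your rate.

Waiting causes trouble when vials hold slurry, because cells can survive mercuric chloride and keep respiring leftover label. That calls for checking against substrate loss in frozen aliquots. You stored only filtered gas, without cells or fructose, so that check is unnecessary, and your standards already address leakage.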